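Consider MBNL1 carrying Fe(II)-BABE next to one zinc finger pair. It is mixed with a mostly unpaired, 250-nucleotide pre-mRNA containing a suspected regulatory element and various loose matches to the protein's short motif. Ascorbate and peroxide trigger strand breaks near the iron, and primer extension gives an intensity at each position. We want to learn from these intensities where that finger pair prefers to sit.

A band's intensity is approximately B + kθ, where B is background, θ is nearby conjugate occupancy and k is cutting efficiency. Dividing by a normalized, mock-conjugated cysteine-free control gives R = 1 + kθ/B.

Using pure components protects k from scavengers. Yet it also leaves every loose match available, so θ is appreciable in many places and the element has to stand out among their cuts.

Now introduce other RNA-binding proteins. They should displace MBNL1 most readily where it binds worst. Scavenging lowers k roughly everywhere, whereas competition lowers θ selectively. Contrast can therefore improve, provided enough conjugate remains to fill the preferred site.

This suggests binding 0.1 µM RNA to 0.9 and 1.2 µM conjugate in 9% splicing-competent nuclear extract, with 1 mM ATP and 20 mM creatine phosphate. After 30–45 minutes at 30°C, chill, then cut for 10 minutes on ice using 5 mM fresh ascorbic acid and 0.025% peroxide. The control needs the same extract, and R ≥ 2 marks strong cleavage.

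The mechanism is probable but unproven, and the gain is unquantified. Titrate with extract present and absent, retaining the best reproducible R.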